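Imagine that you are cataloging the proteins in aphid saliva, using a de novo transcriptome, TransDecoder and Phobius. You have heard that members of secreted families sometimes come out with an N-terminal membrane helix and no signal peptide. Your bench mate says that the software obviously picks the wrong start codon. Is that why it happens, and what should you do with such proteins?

A hurried catalog would omit them all, including any that are secreted. The calls do occur, and your bench mate has the best guess at why: extra upstream residues would shift a signal peptide inward, making it resemble a membrane helix. But "obviously" goes too far, as some could be true anchors. So trim each to the methionine nearest its helix, note the change and repeat Phobius. For aphids, compare a sample of those gaining signal peptides with curated homologs. If secreted relatives begin near that methionine, admit the recovered proteins as putatively secreted.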